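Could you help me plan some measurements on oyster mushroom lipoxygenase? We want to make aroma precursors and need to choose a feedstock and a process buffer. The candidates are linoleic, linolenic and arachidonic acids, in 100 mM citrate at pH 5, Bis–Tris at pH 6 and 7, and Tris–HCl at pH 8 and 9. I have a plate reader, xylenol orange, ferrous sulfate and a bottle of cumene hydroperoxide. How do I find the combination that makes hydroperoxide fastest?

Build the experiment around five calibration curves, one for each buffer and pH. The ferrous oxidation–xylenol orange assay remains sensitive to both, even though its acid far exceeds your buffer. Slopes can differ by up to about twofold, so a shared curve could select the wrong process.

1. Keep phosphate out of the extraction and reactions, since it binds iron.
2. Make fresh reagent with 2.0 mM ferrous sulfate, 0.29 mM xylenol orange and 440 mM perchloric acid in 9:1 methanol/water. Expect linearity to roughly 100 µM. For weak samples, 110 mM acid gives several times the sensitivity, but is linear only to around 20–35 µM and still needs separate curves.
3. Prepare a cumene hydroperoxide series and a blank in all five conditions, from the same 100 mM batches used for the reactions.
4. Run timed reactions, with a no-enzyme control for each substrate in each condition.
5. Add 150 µL of reagent to 30 µL of standard, sample or control. Leave for 15 minutes at room temperature and read at 570 nm.
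6. Fit the straight portion of each curve. Calculate concentration as (sample absorbance − control absorbance) / slope for that condition, and then derive rates. Smooth time courses and tight replicates will not expose a wrong slope.
7. Correct for the product. Linoleic and linolenic hydroperoxides give roughly a fifth less color than cumene hydroperoxide, and arachidonic hydroperoxide nearly a third less. Either calibrate with the real products, or measure them alongside cumene hydroperoxide under your conditions and multiply cumene equivalents by (cumene slope / product slope).
8. Confirm that a known amount of hydroperoxide reads correctly in every condition. Use real product if possible, because evidence for the buffer effect is limited to cumene hydroperoxide.

Where the buffer is transparent in the ultraviolet, also check linoleic hydroperoxide at 234 nm (ε = 25,000 M⁻¹ cm⁻¹). Agreement between the methods is established only at pH 6.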